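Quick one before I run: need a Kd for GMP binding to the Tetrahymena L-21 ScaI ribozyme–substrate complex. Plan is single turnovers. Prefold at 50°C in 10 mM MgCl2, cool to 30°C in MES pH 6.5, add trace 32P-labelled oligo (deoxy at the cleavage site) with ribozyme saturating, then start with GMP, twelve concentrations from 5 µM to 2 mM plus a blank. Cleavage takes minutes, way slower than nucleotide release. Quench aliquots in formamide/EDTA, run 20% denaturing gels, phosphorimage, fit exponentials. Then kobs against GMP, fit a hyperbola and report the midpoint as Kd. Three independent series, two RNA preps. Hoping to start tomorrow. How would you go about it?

The question I'd settle first is whether a kinetic midpoint can stand in for an equilibrium constant. A perfect hyperbola could mislead if bound GMP reacted before it had time to dissociate, or if another step became limiting at high GMP. Here the deoxy residue and modest pH slow cleavage to minutes, far slower than nucleotide release, so binding should equilibrate. Docking of the substrate helix should also be much faster than cleavage, making a false plateau unlikely.

Could you be measuring binding to the wrong species? Saturating ribozyme with trace oligo puts essentially all the label in the complex before GMP arrives, and single turnover removes product release from the rate. Coupling between substrate and GMP binding is no problem, because the substrate-bound ribozyme is your stated target. Misfolding is a real tendency of this RNA, but the 50°C magnesium prefold addresses it, and a small inactive fraction should mainly alter the endpoint.

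I also wonder about something changing along the titration, since that would recur in both preps and escape the blank. GMP binds magnesium, but weakly, and my rough estimate is that the highest concentration removes less than 1 mM of your 10 mM. That is unlikely to shift the midpoint much. With a Kd of roughly 100 µM, your range covers both sides well, and ribozyme at the usual submicromolar concentrations would not deplete even the lowest GMP concentration. The blank measures GMP-independent hydrolysis, while formamide and EDTA should stop the reaction quickly compared with its timescale.

I would go ahead tomorrow as planned and report the midpoint as the Kd for GMP binding to this ribozyme–substrate complex under these conditions. I'm quite confident in that reading, because slow cleavage leaves little risk that the midpoint differs materially from the binding constant.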